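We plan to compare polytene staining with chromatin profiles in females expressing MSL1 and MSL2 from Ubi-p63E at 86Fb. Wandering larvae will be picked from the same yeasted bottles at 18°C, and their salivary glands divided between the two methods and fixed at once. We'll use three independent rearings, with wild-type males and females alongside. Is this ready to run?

Whenever two methods are combined, I ask whether they sample the same amount of protein, since a difference in dose can masquerade as a disagreement between techniques. With your constructs, that can happen when spreads come from cool cultures and profiles from warm ones. Both proteins are more abundant at 18°C than at 25°C, opposite to the GAL4/UAS trend and for reasons not yet known, so the spreads could show binding that the profiled animals lack.

That requires two rearing temperatures, and your glands all come from the same bottles. Whatever level the proteins reach, both methods see it. Go ahead with your three rearings, divide the glands as planned, and compare the staining and profiles directly.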